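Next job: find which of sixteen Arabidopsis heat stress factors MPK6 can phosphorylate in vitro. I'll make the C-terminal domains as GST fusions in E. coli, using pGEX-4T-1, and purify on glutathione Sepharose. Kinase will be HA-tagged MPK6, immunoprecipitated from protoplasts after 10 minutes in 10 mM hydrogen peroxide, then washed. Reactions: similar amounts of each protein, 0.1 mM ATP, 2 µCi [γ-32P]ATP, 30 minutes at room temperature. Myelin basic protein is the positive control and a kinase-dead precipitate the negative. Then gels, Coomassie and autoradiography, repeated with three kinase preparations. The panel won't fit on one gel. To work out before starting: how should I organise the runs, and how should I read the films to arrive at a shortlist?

Every substrate carries GST, so phosphate on the tag would run with the fusion. However, MPK6 prefers accessible Ser/Thr-Pro sites, and GST is generally a poor MAP kinase substrate. All sixteen also share the tag, so any labelling would give a common background, and unlabelled fusions would show how low it is. The tag would not explain strong, selective bands.

I'll run the whole panel with each kinase preparation, pairing active and kinase-dead lanes for each fusion. Every gel gets myelin basic protein and one common reference fusion, and I'll reshuffle gel assignments between repeats. Gels from one run will be exposed together, for short and long times.

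To read the films, I'll align each with its Coomassie gel and score the band at the fusion's position. Using unsaturated exposures, I'll subtract the kinase-dead signal, adjust for protein amount and scale to that gel's myelin basic protein. Fusions clearly labelled with all three preparations make the shortlist of in vitro MPK6 substrates, with faint or inconsistent ones listed as borderline.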